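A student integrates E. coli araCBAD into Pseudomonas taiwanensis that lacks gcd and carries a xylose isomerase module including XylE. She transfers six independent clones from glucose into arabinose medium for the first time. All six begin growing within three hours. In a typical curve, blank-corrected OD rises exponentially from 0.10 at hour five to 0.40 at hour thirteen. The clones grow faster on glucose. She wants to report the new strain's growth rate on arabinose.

**Question 1. When can a curve misrepresent a newly engineered strain, and does that apply here?**

It can do so when an imported component inhibits growth and mutants that escape it take over. The warning is a long lag that differs widely among cultures. In this host, E. coli araE can cause that problem even as a single copy under its native promoter, while araCBAD alone permits good growth. With such lags, one would test for a harmful or overactive gene before adding transport or raising expression.

Her clones all start within three hours of first meeting arabinose. Rare mutants could not take over so quickly, and her cassette has no araE. She can analyze the curves in the ordinary way.

**Question 2. How should she calculate the rate?**

She should plot the natural logarithm of blank-corrected OD against time for each clone. Next she should select the straight portion, using readings within the instrument's linear range, and fit a line. Its slope is the specific growth rate. For the readings given, the rate is ln(0.40/0.10)/(13 − 5), or about 0.17 per hour. The doubling time is ln(2) divided by that rate, or four hours. After fitting all six clones separately, she should calculate their mean and standard deviation.

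**Question 3. What should she report, and is more strain work necessary?**

She should give that mean and spread as the construct's growth rate, with the lag listed separately and the medium, temperature and sugar concentration stated. Faster growth on glucose is unremarkable. Nothing here calls for isolating mutants or rebuilding the cassette. Because laboratories have had mixed results with these pathways, anyone using another host or much less sugar should check growth under those conditions. Her own measurement can be reported as it stands.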